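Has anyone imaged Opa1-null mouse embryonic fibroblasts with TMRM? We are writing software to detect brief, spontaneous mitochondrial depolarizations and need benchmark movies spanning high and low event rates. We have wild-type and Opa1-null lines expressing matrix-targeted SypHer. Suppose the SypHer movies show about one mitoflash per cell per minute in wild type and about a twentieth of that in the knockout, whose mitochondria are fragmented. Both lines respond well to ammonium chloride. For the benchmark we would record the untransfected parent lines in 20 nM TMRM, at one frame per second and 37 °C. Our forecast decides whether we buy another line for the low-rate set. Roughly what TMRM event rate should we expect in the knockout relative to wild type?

Your twentyfold difference comes from SypHer, which reports matrix pH, whereas TMRM reports voltage. In a mitoflash, the potential drops, the respiratory chain pumps protons faster in response, and the matrix turns briefly alkaline. Losing flashes could therefore mean losing either the depolarizations or the pH response that follows them.

The ammonium chloride response makes a broken sensor unlikely, but it imposes a pH change chemically and says nothing about whether the mitochondria can generate one. Opa1 loss disorganizes cristae and impairs respiration, which gives a direct reason for that burst of pumping to weaken. As pumping reserve shrinks, flashes could slip below detection while the voltage drops continue, though labs have reported mixed results on whether a knockout separates the two in this way. I see no equally direct reason for their trigger to become twenty times rarer.

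Size could matter too. A large connected network depolarizes conspicuously as one unit, while a tiny fragment gives a pH signal that is easy to miss. Fragmentation limits how far each event spreads, but it also creates more independent units, so it need not reduce events per cell.

At much lower dye loading, those fragments could be too dim to score, and at much higher loading, dequenching could invert the signal and light damage could provoke events. Your 20 nM should lie between these extremes, provided the knockout retains reasonable resting potential, as I expect. One frame per second should catch drops lasting several seconds in both lines, and omitting SypHer should change little.

My forecast is that the knockout will show roughly the wild-type TMRM rate, on the order of one event per cell per minute, probably within a factor of two or three. Plan on buying another line for the low-rate set, after one short recording of both parent lines under gentle illumination, counting events in individual fragments. This is an expectation from mechanism, and I am fairly confident that the twentyfold gap will disappear, though less sure of the exact ratio.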